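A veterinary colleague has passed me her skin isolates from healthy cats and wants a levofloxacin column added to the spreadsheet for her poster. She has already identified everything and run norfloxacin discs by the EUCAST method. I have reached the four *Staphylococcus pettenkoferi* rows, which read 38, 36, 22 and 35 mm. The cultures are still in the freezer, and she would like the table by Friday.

Marking all four "susceptible, increased exposure" could put a resistant isolate in the wrong group. They all exceed 17 mm, but that boundary serves staphylococci generally, and I should expect roughly 36 mm from this species. Levofloxacin resistance can leave it with a zone of 22–25 mm, exactly where the third isolate sits. The evidence is sparse, so I cannot call it resistant from the diameter either. I will revive it today, determine its levofloxacin minimum inhibitory concentration and keep its cell marked pending until then.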